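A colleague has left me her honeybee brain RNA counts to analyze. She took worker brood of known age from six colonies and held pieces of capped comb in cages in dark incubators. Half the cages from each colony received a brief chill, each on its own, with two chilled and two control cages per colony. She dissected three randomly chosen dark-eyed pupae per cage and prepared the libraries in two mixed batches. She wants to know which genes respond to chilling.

Adult workers of identical age can be nurse-like or forager-like after about eight days in a cage, and that difference can outweigh a treatment in brain expression data. With such adults, I would want each one classified by cuticular hydrocarbons, backed by gland scores and weights, before trusting a comparison.

These brains came from pupae, though. None had emerged, so none had started the adult progression from nursing to foraging. There is no mixture of those states to untangle, and comparing pupal cuticles with hive nurses and foragers would tell me nothing useful. Her random selection was appropriate, and I don't need to ask for the carcasses.

I'll run the ordinary analysis. First I'll check library quality and sample labels, filter weakly expressed genes, and normalize the counts. Then I'll fit expression ~ chilling + batch, with cage nested in colony as random effects, because pupae sharing a cage aren't independent replicates. I'll correct for multiple testing and send her the gene list with fold changes, described as the response of the pupal brain to chilling.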